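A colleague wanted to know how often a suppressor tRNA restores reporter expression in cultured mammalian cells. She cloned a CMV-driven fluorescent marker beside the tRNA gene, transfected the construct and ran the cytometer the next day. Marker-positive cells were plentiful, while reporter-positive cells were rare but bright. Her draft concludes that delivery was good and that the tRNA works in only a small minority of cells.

The construct could have produced that minority. An active Pol II cassette sharing a plasmid with a Pol III gene can reduce the fraction showing tRNA activity severalfold, whether the genes are tandem or convergent. Neither plentiful marker nor bright positives rules this out, because both can stay near normal. She should compare the tRNA-only plasmid, her construct and a two-plasmid mixture at equal copy numbers, balancing mass with promoterless DNA. The deciding measurement is the reporter-positive percentage of all live cells. Evidence for the effect is limited, so this check should precede either conclusion.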